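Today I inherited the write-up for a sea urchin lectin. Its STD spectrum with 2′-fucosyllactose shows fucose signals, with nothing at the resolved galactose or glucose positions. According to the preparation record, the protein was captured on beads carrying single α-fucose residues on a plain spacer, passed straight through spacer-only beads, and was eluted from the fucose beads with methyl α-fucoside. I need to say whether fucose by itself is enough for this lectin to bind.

A rushed write-up could get the evidence wrong by claiming that the silent lactose portion proves fucose sufficient. Silence cannot prove that, since a neighbouring ring may make necessary contacts through hydroxyls or beside unresolved protons. Whenever binding has been seen only with an intact oligosaccharide, I would want a monosaccharide glycoside and a linkage isomer tested before making the claim.

But this protein was purified by binding to lone fucose residues. It ignored the spacer-only beads, and soluble methyl fucoside released it. Neither capture nor elution involved galactose or glucose, so binding cannot depend on an unseen contact with them. The straightforward conclusion holds, and I see no reason to order more sugars.

I will work out each resolved proton's fractional intensity loss on saturation, flag the crowded positions as undetermined, and draw the usual map. The text will say that fucose suffices, as the purification demonstrates and the spectrum supports. I will leave relative affinities out, because nobody has measured them and the question does not require them.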